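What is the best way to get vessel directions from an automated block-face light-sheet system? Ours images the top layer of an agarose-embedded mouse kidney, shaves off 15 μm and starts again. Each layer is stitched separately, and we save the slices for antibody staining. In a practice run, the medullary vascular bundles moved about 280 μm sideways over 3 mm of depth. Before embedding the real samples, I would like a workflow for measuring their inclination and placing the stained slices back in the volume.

**Best answer:** Put spherical reference beads in the block, because tissue alone cannot tell you whether that 5° inclination is real. Any system that alternates imaging and cutting can accumulate lateral offsets, and separate stitching can add more. The sheared volume still looks smooth, and stage logs miss movement of the specimen itself. A sphere's cross-sections share one lateral centre, which lets you measure those offsets.

1. Mix fluorescent agarose beads about 90 μm across into the surrounding medium. Confirm that they show in both the light-sheet and stained images. Aim for a few hundred per plane, with at least 20 for affine registration.
2. Segment them in every stitched layer, for example with a U-Net and watershed. Fit radially symmetric profiles for centre, uncertainty σ and radius. Discard bad fits and implausible sizes.
3. Link nearest neighbours in consecutive layers, retaining beads present in two or more physical sections.
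4. For bead b in layers i and j, define r = (x_bi − x_bj) − (d_i − d_j). Hold one layer's offset at zero and find all the others together by minimising Σr²/(σ_bi² + σ_bj²). Do likewise for y. Leave some beads out for checking.
5. Subtract the offsets, then trace the vessels. Their y–z inclination is arctan[(Δy − Δd_y)/Δz], where Δy is the raw displacement and Δd_y is the change in offset over that depth.
6. Identify each stained slice by its bead pattern, allowing for flips and shuffling. Align it coarsely, then fit an affine transform from its bead centres to the corrected volume.
7. Plot offsets and their uncertainties against depth, and verify that the unused beads have no systematic lean.

Drift can reach a few hundred microns, although that figure comes from one two-photon instrument and blade pushing is only the suspected cause. Compare your own trend with the cutting direction.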